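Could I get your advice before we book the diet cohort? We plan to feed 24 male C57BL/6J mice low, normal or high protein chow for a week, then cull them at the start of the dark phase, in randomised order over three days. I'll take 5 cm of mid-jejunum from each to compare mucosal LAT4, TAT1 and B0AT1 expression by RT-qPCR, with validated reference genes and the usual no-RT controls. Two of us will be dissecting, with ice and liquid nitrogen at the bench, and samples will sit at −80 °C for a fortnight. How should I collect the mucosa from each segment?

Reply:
The choice is mainly between scraping the mucosa and isolating epithelium with EDTA, and it depends on whether extra purity would improve your comparison. All three transporters are expressed in villus enterocytes, which supply much of the RNA in a jejunal scrape. Some lamina propria comes along, but even a shift in the epithelial share from 80% to 70% would move your normalised result by only about 0.2 cycles. That is close to technical noise, and hardly justifies keeping live tissue in chelating buffer for half an hour.

Yield could argue for using the whole wall if material were scarce. However, 5 cm should give several tens of milligrams of mucosa and at least tens of micrograms of RNA, while reverse transcription needs about one microgram. You can afford to scrape gently and leave the muscle behind.

Degradation deserves a thought because the lumen contains pancreatic RNases, and their abundance may vary with diet. Flushing removes most of that material, though, and eight mice a day between two people lets you freeze each sample within about five minutes of death. A fortnight at −80 °C is harmless. The same pace also limits drift from circadian rhythm and the onset of feeding: each session should last around an hour, and your randomised order spreads that across the diets.

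I am confident that ordinary scraping will serve you well. Cull each mouse when a dissector is ready, excise the segment, trim off the mesentery and flush it with ice-cold PBS. Open it lengthwise and lay it lumen upwards on a glass plate over ice. Hold one end and draw the edge of a clean microscope slide along it in one or two even strokes, leaving the translucent muscle layer on the plate. Transfer the scrapings to a labelled RNase-free tube and snap-freeze immediately. On extraction day, homogenise them straight from frozen in lysis reagent. You can book the cohort.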